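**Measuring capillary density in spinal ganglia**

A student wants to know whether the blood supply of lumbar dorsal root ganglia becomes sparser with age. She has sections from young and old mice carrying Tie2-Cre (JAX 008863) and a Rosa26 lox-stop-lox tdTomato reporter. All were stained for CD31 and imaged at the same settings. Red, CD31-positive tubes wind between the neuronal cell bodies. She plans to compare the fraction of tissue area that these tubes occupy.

The driver determines which cells a reporter image includes. Constitutive Cdh5-Cre (JAX 033055) labels the great majority of dorsal root and nodose ganglion neurons as well as endothelium, probably through transient expression in the embryo. With that strain, fluorescent area exaggerates vascular area. These animals carry Tie2-Cre, which spares dorsal root ganglion neurons, so the student can proceed with her planned measurement.

She should code the images to conceal age, sample sections at regular intervals, and outline the neuron-rich region in each. She then applies one thresholding rule throughout and retains the red, CD31-positive tubular profiles. Routine cleanup removes isolated CD31-negative cells, since Tie2-Cre also marks blood lineages such as macrophages, and the autofluorescent pigment granules common in old tissue.

The vascular area fraction is the retained vessel area divided by the outlined tissue area. Summing each area across an animal's sections before dividing gives one value per mouse. She compares those values between ages and reports the difference with a confidence interval. A lower fraction can be read as reduced vascular coverage.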